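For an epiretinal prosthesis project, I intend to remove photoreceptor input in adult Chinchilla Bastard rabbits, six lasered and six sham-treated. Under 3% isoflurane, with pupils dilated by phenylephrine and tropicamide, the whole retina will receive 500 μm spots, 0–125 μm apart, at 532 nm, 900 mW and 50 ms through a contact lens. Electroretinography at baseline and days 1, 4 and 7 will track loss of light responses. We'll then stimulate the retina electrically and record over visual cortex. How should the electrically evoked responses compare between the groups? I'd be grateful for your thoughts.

Your comparison depends on the ganglion cells surviving, so I would first work out how far the heat travels. Green light is absorbed mainly in the pigment epithelium, and in 50 ms heat diffuses roughly 100–170 μm, comparable to the whole thickness of rabbit retina. Sparing the inner layers therefore requires a burn near threshold. Your pulses deliver 45 mJ, or about 23 J/cm² at the nominal spot size, which I would roughly estimate at several times that needed for a light burn in a pigmented rabbit. Full-thickness coagulation is likely, and nearly confluent spots leave little intact tissue. Burns that cut passing axons will also disconnect ganglion cells elsewhere.

Blood supply adds to the problem. Rabbit retina is avascular outside the medullary rays, so even its inner layers depend largely on the choroid. Confluent burns of this strength should close much of the choriocapillaris, putting neurons that escape the heat at risk of ischaemia.

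Your electroretinograms would not reveal either injury. The b-wave depends on photoreceptor input, so a flat trace looks the same whether the inner retina is healthy or destroyed.

I would expect the lasered rabbits to have much smaller or absent electrically evoked cortical responses, with higher thresholds where any remain, while shams respond normally. That would mainly reflect inner retinal and axonal damage, and would say little about a prosthesis after selective photoreceptor loss. Before committing the twelve animals, titrate down to barely visible burns in a pilot, using shorter pulses of around 10–20 ms. Treat a defined patch for the electrode, sparing the disc and medullary rays, and confirm photoreceptor loss with preserved inner layers by OCT and histology, including ganglion cell counts, at your intended stimulation time.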